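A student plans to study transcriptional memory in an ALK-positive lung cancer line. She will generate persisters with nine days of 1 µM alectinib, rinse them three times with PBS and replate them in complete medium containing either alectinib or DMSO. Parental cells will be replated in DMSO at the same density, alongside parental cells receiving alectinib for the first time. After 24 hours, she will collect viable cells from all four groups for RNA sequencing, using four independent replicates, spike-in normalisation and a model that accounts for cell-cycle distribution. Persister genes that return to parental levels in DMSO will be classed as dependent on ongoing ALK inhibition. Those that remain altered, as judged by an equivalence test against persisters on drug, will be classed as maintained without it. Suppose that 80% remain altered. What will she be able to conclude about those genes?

Calling a gene maintained without ALK inhibition assumes that ALK became active again after the rinses. Consider what the two DMSO groups bring into their new dishes. The parental cells have never met alectinib, whereas the persisters have spent nine days in a concentration far above that needed to inhibit the kinase. Alectinib is lipophilic and poorly soluble in water, so brief PBS rinses may remove the medium while leaving drug in membranes and bound to proteins. Even a small retained fraction could keep ALK suppressed after replating.

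If that happens, the persisters in DMSO and those on alectinib are both still inhibited, and we would expect their expression to match. The equivalence test protects against mistaking noisy data for similarity, but it cannot explain why two groups are similar. Nor does the 20% that failed to qualify prove that washout worked, since any genes that did revert may simply respond to a slight recovery in signalling.

Her other controls answer other objections. Spike-ins address global changes in RNA content, collecting viable cells limits signals from dying ones, and matched density and the cell-cycle model reduce the effects of crowding and arrest. The newly treated parental cells show which genes respond acutely to alectinib. If those remain altered in the rinsed persisters, carryover becomes more plausible, although true memory could produce the same pattern.

Time adds a further ambiguity. Within 24 hours, the drug must leave, signalling must restart, and existing transcripts and regulatory proteins must turn over. A gene that depends entirely on inhibition might not yet have returned to its parental level.

She can therefore conclude only that these genes remain altered 24 hours after transfer to medium with no added drug. Carryover is a substantial risk rather than a certainty, but this design clearly cannot separate it from memory. To make the stronger claim, she should confirm that phosphorylation of ALK and its downstream targets recovers after repeated changes of complete medium, and then collect RNA several days after that recovery.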